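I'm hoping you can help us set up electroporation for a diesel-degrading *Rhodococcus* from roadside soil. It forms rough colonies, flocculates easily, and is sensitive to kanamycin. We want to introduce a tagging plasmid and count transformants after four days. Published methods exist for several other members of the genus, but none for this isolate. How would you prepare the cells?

A strain that flocculates, with only its relatives' methods to go on, needs some care. Whether cells remain separate during handling can differ even between close kin. Once they mass together, many are probably cut off from the surrounding DNA and get a different electrical dose from their neighbours.

Those published methods will mostly call for cold washes. Should cold tighten your flocs, the count will be low, and you could mistake a preparation problem for a barrier in the strain.

There is a precedent in *Nocardia cholesterolicum*, where ice-cold washing can give clumps and poor transformation, and room-temperature washing tends to give better dispersion and many more colonies. I can't say that your isolate behaves likewise, so let it choose the temperature.

Harvest a single flask without icing it and halve the cells. Wash each portion three times with water and once with 10% glycerol, keeping one cold and one at room temperature. Equalize their densities, give both the same brief spell on ice, and view them under the microscope. Pulse them identically, include a no-DNA control, and compare transformants per microgram across independent cultures. Don't lean on survival counts, since an entire floc makes one colony. Settle on whichever wash gives an even suspension and dependable transformants.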